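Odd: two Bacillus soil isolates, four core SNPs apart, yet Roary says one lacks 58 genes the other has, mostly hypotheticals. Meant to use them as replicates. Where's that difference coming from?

My best bet is a prophage or plasmid present in only one isolate. Either could carry 58 mostly hypothetical genes without affecting core SNPs. The other candidates are a fragmented assembly, a whole plasmid dropped during assembly, inconsistent annotation or contaminating contigs.

See whether the genes cluster, then map both read sets to the assembly that has them. A block with no coverage from the other isolate supports real absence, with integrase or terminase genes suggesting a prophage. Normal coverage from both means an artefact, so reassemble and annotate identically, then use Panaroo, which handles broken genes better. If the block looks like a plasmid and is covered by reads but still won't assemble, try plasmidSPAdes. Unusually low coverage in the supposed carrier suggests contamination, so restreak and check by PCR.

If the difference is real, treat them as closely related variants and use independent cultures of one as your replicates.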